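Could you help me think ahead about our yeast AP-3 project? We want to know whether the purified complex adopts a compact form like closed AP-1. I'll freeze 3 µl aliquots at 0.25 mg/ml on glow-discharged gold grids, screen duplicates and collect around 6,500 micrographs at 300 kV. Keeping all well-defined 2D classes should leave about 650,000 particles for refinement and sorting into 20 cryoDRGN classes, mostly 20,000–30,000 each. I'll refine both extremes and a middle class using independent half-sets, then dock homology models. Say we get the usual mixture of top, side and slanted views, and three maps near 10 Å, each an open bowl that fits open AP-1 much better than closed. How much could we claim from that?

The obvious reading is that purified yeast AP-3 is predominantly open and flexes through a range of open shapes. Closing an adaptor core moves whole subunit solenoids by distances on the order of tens of ångströms, so 10 Å maps are adequate to tell the two forms apart. You will also have kept every well-defined 2D class and refined both extremes, which gives a well-populated compact state a fair chance to appear.

What could undo that is distortion from uneven viewing directions. If a class were dominated by one view, its map would smear along that direction and could mislead the docking. To change your answer, though, the gaps in coverage would have to be severe enough to make a compact core resemble an open bowl in all three maps. You have top, side and slanted views, and 20,000–30,000 particles spread over them is ample at 10 Å. Moderate unevenness would blur some directions a little more than others, but it would not swing subunits apart or empty the centre of the core in a way that matches open AP-1. The angular plots and directional resolution estimates from your refinements will document the coverage for each class.

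You could therefore claim that, under these conditions, purified AP-3 adopts a range of open conformations resembling open AP-1, with no compact, closed AP-1-like state detected. The docking would support the overall subunit arrangement and the large movements between classes, although not side-chain contacts. "Not detected" is the right wording because a rare or fleeting state need not form its own class, and the claim concerns the isolated complex you froze.

The obvious reading holds: your purified AP-3 would be predominantly open.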